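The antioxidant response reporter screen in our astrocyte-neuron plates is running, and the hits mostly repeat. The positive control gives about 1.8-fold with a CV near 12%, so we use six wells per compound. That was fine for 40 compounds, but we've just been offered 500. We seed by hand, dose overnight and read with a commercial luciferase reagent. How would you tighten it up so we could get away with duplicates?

Aim for a CV near 7%, where duplicates match your current six wells, and widen the window. Your Z′ is about -0.25 if both controls have a 12% CV.

- Seed with a dispenser from a gently mixed suspension, rest plates for 20 minutes before incubation and skip edge wells.
- Titrate the control at 8, 16 and 24 hours, and try antioxidant-free medium or more astrocytes, aiming for threefold. If you use Advanced DMEM/F12, it can raise basal astrocytic Nrf2 and may be narrowing your window, so first compare vehicle signal and fold induction in Neurobasal/B-27.
- Equilibrate plates and reagent to room temperature, and multiplex a fluorescent viability readout for normalization.

Test one plate of alternating controls first. Then screen duplicates on separate plates with 8 to 12 vehicle wells each. Even without improvement, duplicates should catch most control-sized hits, so retest the top 10% with six wells and counterscreen for luciferase stabilizers.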